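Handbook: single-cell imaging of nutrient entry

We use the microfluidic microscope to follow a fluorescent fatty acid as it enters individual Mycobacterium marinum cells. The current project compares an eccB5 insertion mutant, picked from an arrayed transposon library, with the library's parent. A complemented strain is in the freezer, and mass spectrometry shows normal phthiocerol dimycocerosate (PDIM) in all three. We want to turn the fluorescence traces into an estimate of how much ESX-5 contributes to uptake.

Fitting the traces now could credit ESX-5 with the effects of an unrelated leak. Its core genes are normally essential but become dispensable when the outer membrane is permeable, so recovering an insertion favors already defective cells. Normal PDIM excludes just one such defect.

1. Thaw parent, mutant and complemented strain together, because complementation restores eccB5 while preserving the background. Include a PDIM-deficient control if available.
2. Dilute each from OD600 1.0 tenfold into 0.5% agar at 37°C, and pour 10 ml per 7H10 plate, in triplicate.
3. Apply a disc holding 200 µg ampicillin and 25 µg clavulanic acid, which blocks the native beta-lactamase. Both must cross the outer membrane to work.
4. Once lawns are continuous, compare inhibition areas, π × (diameter/2)², against replicate scatter and the control. There is no established cutoff.
5. If hypersensitivity persists after complementation has restored PE_PGRS secretion, suspect a secondary defect. Assign to eccB5 only the imaging differences that complementation reverses, and only in this background, where leakage may conceal slow uptake.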